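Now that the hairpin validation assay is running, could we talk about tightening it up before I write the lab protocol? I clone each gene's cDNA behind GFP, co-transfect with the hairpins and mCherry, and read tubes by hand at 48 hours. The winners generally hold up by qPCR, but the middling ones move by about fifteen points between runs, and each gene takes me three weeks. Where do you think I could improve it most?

I'd gain the most by replacing the cDNA cloning with synthetic target fragments, assuming cloning takes most of those three weeks. Order the candidate sites, each with 20 to 30 native bases on either side, as one fragment of up to about 500 bp, and assemble it after the GFP stop in a batch of precut vector. Make the hairpins in parallel, and you could be reading results about a week after the DNA arrives.

Short inserts should also give a fairer ranking. A cDNA of 1.5 kb or more can make good hairpins look middling, especially at sites far from GFP, so retest those on a short reporter before rejecting them. If you need the native context or want to test many overlapping designs, use separate native fragments of about 400 to 650 bp, each with its own controls.

For the fifteen-point drift, I'd make these changes.

- Put mCherry on the reporter plasmid under its own promoter and polyadenylation signal, so both colours are delivered together. Avoid IRES or 2A links, since the hairpin would silence both.

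- Fix the DNA ratio, because middling hairpins are the most sensitive to dose. Titrate hairpin to reporter at 1:1, 3:1 and 9:1 once, and choose the ratio that best separates good from middling. Keep total DNA, plasmid prep quality and seeding density consistent.

- Move to triplicate wells in 96-well plates, with about 100 ng DNA per well and master mixes. Use a plate sampler if you can borrow one. Otherwise, 24-well plates and tubes remain sensible for small batches.

- Gate on a fixed, middle range of mCherry, never on GFP, and express median GFP to mCherry ratio relative to non-targeting. Try this on your old files first, as it may remove some drift for free.

- Include non-targeting, anti-GFP and one middling reference hairpin with its reporter in every run, and write acceptance ranges into the protocol.

Keep the 48-hour read and the qPCR confirmation of your best two or three. If you only need winners, precise ranking of the middle isn't worth much effort. If hairpins must work at single copy, test finalists by low-MOI transduction, since transfection flatters weak ones. Before switching, run one previously validated gene through both versions.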